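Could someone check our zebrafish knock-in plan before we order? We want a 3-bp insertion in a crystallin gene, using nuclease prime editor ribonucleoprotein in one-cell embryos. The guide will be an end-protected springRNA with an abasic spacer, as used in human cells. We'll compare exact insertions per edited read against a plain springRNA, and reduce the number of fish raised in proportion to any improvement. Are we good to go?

Your last step treats a better ratio as more product, although the modification also acts on what you divide by. Whenever a treatment drains the denominator, the ratio overstates the gain. Chemists see this when they normalise a chlorine signal to the lead-containing ions used to detect it. Phosphorus depletes those ions more than it lowers the signal, so chlorine is overestimated.

Your spacer drains the edited reads by suppressing insertions with copied scaffold. If your ratio doubled for that reason and you halved the fish, you would expect only half as many founders.

So I'd change the order. The human-cell benefit doesn't detectably carry over to embryos, where scaffold alleles decline without a matching rise in exact ones. The data are too thin to exclude a small gain, but don't budget for one. A pegRNA with a roughly 13 nt homology arm and a 10–13 nt primer-binding site should give several times more exact insertions. Pilot it in about ten individual embryos at 32°C, and set fish numbers from exact reads out of all reads, unedited included. Then measure transmission separately by sequencing offspring.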